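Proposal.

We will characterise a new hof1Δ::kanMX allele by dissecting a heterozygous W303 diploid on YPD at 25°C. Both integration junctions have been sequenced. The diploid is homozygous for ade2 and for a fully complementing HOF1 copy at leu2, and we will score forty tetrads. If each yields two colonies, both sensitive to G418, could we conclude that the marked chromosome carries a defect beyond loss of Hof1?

Review. Integration at the wrong site is the obvious concern, and the sequencing excludes it. The design also recalls cases in which a supposedly gentle temperature proves lethal because of the medium. W303 spores lacking Hof1 die on YPD at 25°C, although most grow on synthetic glucose plates, and that unexplained effect produces just this pattern.

It requires a spore without working Hof1, however, and this diploid makes none. Both leu2 loci carry a fully complementing copy, so every spore inherits one, whichever allele it receives at the native locus.

The applicants should therefore dissect on YPD at 25°C as proposed. Consistent death of the marked spores would point to an additional defect tightly linked to the cassette, such as damage to a neighbouring gene.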